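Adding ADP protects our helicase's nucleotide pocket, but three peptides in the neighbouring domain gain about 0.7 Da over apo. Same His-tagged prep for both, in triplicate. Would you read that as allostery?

Yes, allostery is my best bet. Protection at the pocket alongside a reproducible 0.7 Da gain next door fits ADP loosening an interdomain contact, which is common in helicases. It's especially convincing if the peptides overlap and the rest of the protein is unchanged.

Check that magnesium and final pH match, since ADP stocks can shift pH, and inspect the spectra for bimodal envelopes, which could indicate a destabilized subpopulation. The shared His tag is an unlikely explanation. If you diluted straight from the nickel eluate, confirm that the gain survives desalting, since even equal imidazole carryover might affect only one state.

If those look fine, report increased exchange consistent with allosteric coupling. To strengthen it, titrate ADP at your most sensitive time point. Pocket protection and the neighbouring gain should track together.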